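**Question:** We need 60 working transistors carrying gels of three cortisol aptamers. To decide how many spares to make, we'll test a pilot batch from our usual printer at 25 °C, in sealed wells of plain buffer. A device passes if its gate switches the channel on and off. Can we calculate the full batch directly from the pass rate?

**Best answer:** Gels drying during the test would be the usual concern, but your sealed wells prevent that.

You are also putting unlike materials through one condition, which can make a capable one look dead. The repair enzyme APE1, for instance, barely cuts certain DNA lesions in its standard buffer, yet cuts them in another. Likewise, an aptamer can bind cortisol with no transistor response at one temperature, and give opposite responses on either side, probably through changes in refolding.

That corrupts a verdict only when the verdict rests on the response to ligand. One of your aptamers may well be silent at 25 °C, but you add no cortisol, and a sound transistor carrying a silent aptamer still switches.

Run the pilot as planned, at the one temperature. Divide 60 by the fraction that passes, so that a supposed yield of 80% would call for 75 devices, and add a few for sampling uncertainty.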